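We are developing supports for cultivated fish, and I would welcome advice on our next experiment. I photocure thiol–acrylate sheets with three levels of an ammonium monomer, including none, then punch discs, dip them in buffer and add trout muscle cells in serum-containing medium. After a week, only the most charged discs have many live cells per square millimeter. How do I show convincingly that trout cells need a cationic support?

First find out whether they still need it once the cured gels have been dialyzed. A dip probably leaves residues that discourage attachment, and high charge can hide that handicap. This is not established for trout cells, so test it directly.

Soak discs of all three formulations in a large volume of water for several days, renewing it daily, then give them an hour in 70% ethanol. Prepare dipped discs with and without ethanol for the same seeding day. Wash all discs three times in sterile PBS and equilibrate for an hour in medium, bringing them to your trout culture temperature before seeding. Include plastic controls.

Count after a few hours, then assess live density and cell shape on days 3 and 7. For each treatment, divide charged by uncharged density, and test the charge-by-purification interaction with a two-way ANOVA across independent cultures.

If the uncharged discs rise to match the charged ones, the cells do not need charge. Before accepting a remaining gap, prolong dialysis until uncharged counts plateau, and verify that stiffness and swelling have held.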